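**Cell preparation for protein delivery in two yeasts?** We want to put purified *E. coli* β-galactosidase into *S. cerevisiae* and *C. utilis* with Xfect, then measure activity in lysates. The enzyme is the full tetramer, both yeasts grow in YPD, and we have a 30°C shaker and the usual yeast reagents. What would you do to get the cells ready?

**Accepted answer**

With a huge molecule on one side of a tough envelope, it's natural to start by getting rid of the envelope. But the most conspicuous obstacle needn't be the limiting one, and if you always remove it, you never learn whether you had to.

For you, that would mean making spheroplasts, with extra work, cells that burst easily and no demonstrated gain. In both your species, Xfect delivers this enzyme about equally well with the wall in place. You couldn't have deduced that, and how it gets across remains an open question.

So use intact cells, and put your care into the suspension buffer and the age of the culture. Collect them below OD600 1, wash, and suspend at about 4 × 10⁷ per mL in salt-free 10 mM MES, pH 6.0. Let 4–5 µg of enzyme complex with Xfect for half an hour at room temperature, then give it an hour with the cells.

For *C. utilis*, early log plus MES yields around two and a half times the standard PBS activity. For *S. cerevisiae*, treat it as a starting point, and compare MES with PBS at early and mid-log phase.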